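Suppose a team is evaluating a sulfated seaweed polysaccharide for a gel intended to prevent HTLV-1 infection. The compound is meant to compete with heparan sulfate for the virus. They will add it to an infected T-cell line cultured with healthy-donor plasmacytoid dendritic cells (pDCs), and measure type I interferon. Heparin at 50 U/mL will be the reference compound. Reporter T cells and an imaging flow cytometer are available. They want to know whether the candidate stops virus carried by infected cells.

A hasty report would treat heparin as a proven block and read lower interferon as protection, and it could advance a useless compound as a result.

**1. Why do those two assumptions fail?**

With an HTLV-1-infected line, 50 U/mL heparin increases pDC interferon and conjugates, while transmission does not detectably change. The cause is unsettled. Heparin therefore cannot be the inhibition standard, and interferon cannot stand in for transmission. The increase apparently rests on one line, and it doesn't tell us what the seaweed compound will do.

**2. What should the team do?**

First, they should check whether any earlier inhibition result used free virus or infected cells, and when the compound was added.

Next, they should compare interferon with and without the candidate, within each donor and across doses. They can use 20,000 cells of each type and collect supernatant at 20–24 hours.

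Most importantly for a preventive gel, they should measure transmission to reporter T cells in parallel. Both assays need the envelope's receptor-binding domain (RBD), which lowers both outcomes.

They should also give pDCs a TLR7 agonist with and without the candidate. A changed response suggests a direct effect on pDCs.

Finally, they should count contacts. They can culture 100,000 fluorescent infected cells with 40,000 pDCs for 4–5 hours in low-adherence plates, fix, and stain for CD123. Imaging flow cytometry then gives conjugates divided by the sum of conjugates and single cells. Comparisons belong within one line, because lines that pair more do not necessarily induce more interferon.

**3. Which results would justify advancing the candidate?**

Lower interferon with a steady agonist response shows blocked sensing only. If transmission stays flat or rises while RBD lowers it, the candidate is not a transmission block at that dose. The team should advance it only if transmission itself falls.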